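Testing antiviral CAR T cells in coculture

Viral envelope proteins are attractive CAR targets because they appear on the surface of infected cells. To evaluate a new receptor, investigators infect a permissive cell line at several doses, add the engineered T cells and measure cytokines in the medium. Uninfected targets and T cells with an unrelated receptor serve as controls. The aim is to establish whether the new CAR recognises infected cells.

The customary reading takes rising cytokines as proof of recognition, but heavier infection also yields more free virions, whose envelopes may activate the CAR directly. The standard controls remain negative either way. Because receptors may differ, titrate purified virions onto each CAR population without target cells and measure cytokines after 24 hours. A response absent from irrelevant-CAR and non-transduced cells indicates virion recognition, leaving the source of the coculture signal unresolved. Establish recognition of infected cells separately, by combining surface antigen staining with a measurement of specific lysis.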